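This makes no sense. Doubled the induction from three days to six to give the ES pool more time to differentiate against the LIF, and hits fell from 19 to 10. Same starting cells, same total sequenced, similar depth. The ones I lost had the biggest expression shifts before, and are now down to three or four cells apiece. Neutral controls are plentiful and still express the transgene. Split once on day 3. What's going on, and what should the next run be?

Your strongest factors are most likely removing their own cells from the pool, so the next run should be shorter. Potent factors can reshape the transcriptome within 12 to 24 hours despite LIF. Their cells then slow down or die, while undifferentiated cells double about every 12 to 14 hours. Three extra days can dilute an arrested population around 50-fold, and with three or four cells left you can't call even a large effect. Those lost hits are probably still real, and even day 3 may have missed some.

There are three contributors worth considering, likeliest first:

1. Neutral cells outgrew the responders. Collect earlier, and reduce the share of controls and known inactive factors.
2. The day 3 split selected against them, since differentiated cells can be harder to lift and replate poorly. Seed sparsely enough to avoid passaging, and check the dish after harvesting.
3. Prolonged expression killed them. Try a lower dox dose, such as 100 ng/ml, or a 48-hour pulse, provided you can still read the barcodes without dox.

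General silencing or failed dox is unlikely, because your controls still express the transgene.

First, use the data you have to plot each factor's abundance relative to controls on days 3 and 6. The lost hits should be among the most depleted. To separate the causes, grow three or four of them individually beside a control, with and without a split, and count attached and dead cells daily. Healthy but slow cells indicate competition, a drop after replating implicates the split, and rising death without splitting suggests toxicity or unsuitable medium. Onset can vary between lines, so also check markers at 12, 24, 48 and 72 hours for the earliest clear response.

For the next run, I'd collect mainly at about 24 hours, adding day 3 for slower factors, with no split. Keep early hits even if they vanish later. Aim for at least 100 cells per factor per time point, in two independent inductions. Take genomic DNA at day 0 and each harvest, with an uninduced culture alongside, so that depletion becomes a readout too.

Day 1 shows only the start of a lineage program. If you need day 6 fates, grow the 19 hits in separate wells and combine equal cell numbers at harvest. Withdrawing LIF is an alternative, but the controls will then differentiate too.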